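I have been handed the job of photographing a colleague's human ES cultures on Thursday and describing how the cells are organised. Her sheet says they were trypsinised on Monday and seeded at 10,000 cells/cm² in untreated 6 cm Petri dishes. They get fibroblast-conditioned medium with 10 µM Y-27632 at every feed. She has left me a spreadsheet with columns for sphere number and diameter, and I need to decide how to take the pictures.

I doubt I will have many spheres to measure. Bare polystyrene suggests suspension, but conditioned medium plus sustained ROCK inhibition lets these cells attach, while reduced myosin II activity loosens their junctions. At this density I expect mostly separate, self-renewing cells.

I will focus on the plastic, rock each dish to confirm attachment, and record single cells, clusters and floaters. The evidence comes from one laboratory, so I will check our line for retained Oct3/4 and Nanog and loss of E-cadherin at shared borders. I must also keep her medium, since mTeSR would not support attachment here.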